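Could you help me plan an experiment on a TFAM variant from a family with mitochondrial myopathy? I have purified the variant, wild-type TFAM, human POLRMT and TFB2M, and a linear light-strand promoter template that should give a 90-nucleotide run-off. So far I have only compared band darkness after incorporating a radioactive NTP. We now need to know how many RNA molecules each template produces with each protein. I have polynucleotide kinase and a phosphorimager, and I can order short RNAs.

Order the RNA trinucleotide matching positions +1 to +3, radiolabel it on a 5′ phosphate, and use it to prime transcription. Each primed transcript will carry one label, and no NTP needs to be lowered.

This primer consists of three identical bases, so it looks likely to slip. In practice it extends efficiently and specifically into full-length RNA. The dinucleotide is the one that slips, and it can also add the +4 base too early, making a dead end. Shifting the trimer to +2 to +4 appears to anchor it on a different base, but that molecule primes poorly. Either substitute should understate your yields, by an unknown amount. Longer primers are unvalidated.

The evidence for this choice is qualitative, so begin by checking it:

1. Give the primed reaction only the repeated nucleotide, and look for a ladder, which would indicate slippage. In another tube, give only the +4 nucleotide, which should add one base efficiently.
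2. Supply all four unlabeled NTPs and confirm your 90-nucleotide product by denaturing PAGE. One-base extension could still be a dead end.
3. Use about 100 nM template, retaining about 50 bp upstream, with 1 µM each of POLRMT and TFB2M. Raise the primer until yield levels off, keeping it in excess over product.
4. Titrate each TFAM separately on both sides of 300 nM. Excess inhibits, and the variant may have a different optimum.
5. Stop reactions while accumulation is linear, usually at 5–15 minutes.
6. Keep free primer on the gel. Multiply total primer concentration by run-off counts and divide by total lane counts to obtain the concentration of primed run-off.
7. Divide by template concentration. With wild-type TFAM, expect roughly 5–10 transcripts per template.

Compare the complete titration curves, and report that RNA initiated without primer is not counted.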